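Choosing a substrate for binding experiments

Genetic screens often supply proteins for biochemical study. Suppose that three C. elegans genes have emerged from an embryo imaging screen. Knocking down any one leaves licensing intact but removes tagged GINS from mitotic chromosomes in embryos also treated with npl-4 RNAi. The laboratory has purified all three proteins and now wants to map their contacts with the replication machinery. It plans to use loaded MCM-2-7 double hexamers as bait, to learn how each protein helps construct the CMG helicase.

The right bait depends on when each protein acts, and the screen has not settled this. Depletion of an activator such as SLD-2 produces the same mitotic loss. Since known activators need assembled CMG to bind chromatin, months could be spent testing a complex that the protein never recognises.

Classify the hits first. Repeat each knockdown with NPL-4 left intact, and record GINS and histone in the female pronucleus from the end of meiosis II until its chromosomes disperse. Dispersal is driven by DNA unwinding, so both kinds of defect postpone it. Judge timing and GINS enrichment over nucleoplasm against untreated embryos, dnsn-1 RNAi for defective assembly, and an mcm-10 deletion for slow activation.

Where the lingering chromosomes lack GINS despite normal licensing and a normal nuclear pool, assembly has failed. Double hexamers, GINS and CDC-45 are then sensible baits, although a second role in activation remains possible. Where GINS persists, and CDC-45 is confirmed alongside it, activation is the likely defect, and complete CMG should be the first bait tried.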